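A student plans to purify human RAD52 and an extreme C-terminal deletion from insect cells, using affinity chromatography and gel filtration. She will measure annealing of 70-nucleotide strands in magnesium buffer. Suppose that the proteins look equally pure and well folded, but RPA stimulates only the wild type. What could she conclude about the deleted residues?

Model answer: The experiment attributes a property of an unsorted population to a change in each member. If the population contains responsive and unresponsive assemblies, a mutation can erase the response simply by favouring the second kind.

RAD52 can form open rings, which RPA stimulates, and closed rings, which it may not. They look alike by SDS-PAGE, intact mass and circular dichroism, and this deletion can promote closure. She could therefore wrongly infer that the tail is needed to work with RPA, when the mutant's open rings can anneal normally.

Findings differ among laboratories, so she must establish what her preparations contain. She should run each on a high-resolution cation exchanger with 0.2–0.6 M NaCl, identify the peaks by electron microscopy, and repeat the assay on matching forms, ideally open rings at equal concentrations. If the defect vanishes, it points to control of ring opening. If it persists in open rings, it suggests a further role, which requires a direct binding test.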